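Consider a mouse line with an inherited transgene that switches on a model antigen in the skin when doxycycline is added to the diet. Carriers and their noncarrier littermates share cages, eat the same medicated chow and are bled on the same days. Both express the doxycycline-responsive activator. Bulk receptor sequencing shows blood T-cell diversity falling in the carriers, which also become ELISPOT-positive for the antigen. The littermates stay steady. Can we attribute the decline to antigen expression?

We can, provided the difference holds up across animals. Think about how the antigen arrived. When you inject it in a viral vector, you also deliver particle proteins and possibly residues from the producer cells. Such a preparation can depress bulk diversity even without an insert, which is why those experiments need sequenced empty-vector recipients. These mice inherited their gene. Nobody injected particles, so there is no vector response to account for, and the littermates already cover the drug, the activator, the bleeding and the passage of time.

Proceed with the ordinary analysis. Bring all samples to the same sequencing depth. Take the clonotype frequencies, p, and work out D = exp(−Σ p ln p). Give each mouse one value, log10(D_after/D_before), and estimate the difference between genotypes with a confidence interval, allowing for cage.

A clearly greater fall in carriers supports the conclusion that switching on the antigen narrowed the repertoire. If you later want to know which individual clones recognize it, sort with peptide–MHC multimers and sequence those cells.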